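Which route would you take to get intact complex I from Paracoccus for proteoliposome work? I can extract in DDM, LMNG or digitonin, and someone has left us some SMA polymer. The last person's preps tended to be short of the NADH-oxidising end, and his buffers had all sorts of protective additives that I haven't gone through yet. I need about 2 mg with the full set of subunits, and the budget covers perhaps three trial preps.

I'd use DDM, which has a good record for active, reconstitutable Paracoccus complex I and is easy to remove. The Hirst lab's protocol, using His-tagged Nqo5, is the one to follow.

Extract membranes at about 10 mg/mL protein with 1.5 to 2% DDM for 30 minutes on ice, with EDTA-free protease inhibitors. Follow with nickel affinity (anion exchange if untagged) and gel filtration in 20 mM MES pH 6.5, 150 mM NaCl, 10 mM CaCl2, 10% glycerol and 0.05% DDM. Keep it cold and finish within two days.

Make your buffers from scratch, because his additives could be the problem. NADH or dithionite can promote flavin loss and destabilise that end, while chelators remove stabilising calcium. Alkaline pH and high salt are also suspects.

Before spending a prep, compare DDM and LMNG on small membrane aliquots, with and without his additives, using blue native PAGE with NADH/NBT staining. Then run one pilot, following NADH:ferricyanide activity at each step, one scale-up, and keep the third in reserve. Confirm Nqo1, 2 and 3 by mass spectrometry and check piericidin-sensitive NADH:decylubiquinone activity. Reconstitute fresh if you can.

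Switch to LMNG if it is clearly more stabilising, though it is harder to remove. Digitonin is better for keeping supercomplexes, and I'd skip SMA, which precipitates with calcium and complicates reconstitution.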